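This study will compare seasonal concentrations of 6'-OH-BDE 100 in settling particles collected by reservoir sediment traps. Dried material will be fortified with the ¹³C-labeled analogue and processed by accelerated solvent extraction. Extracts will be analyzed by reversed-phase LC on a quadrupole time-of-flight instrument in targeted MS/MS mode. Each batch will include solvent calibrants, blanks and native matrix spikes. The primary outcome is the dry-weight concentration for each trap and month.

Quantification will use combined parent and product areas. Extraction enhances conversion of both analyte and label to an unidentified OH-pentaBDE with slightly shorter retention, so parent-only integration would depress recoveries and risk false negatives.

The product's offset and extent of formation will be established by comparing extracted spikes with calibrants. Because matrix alters retention, the labeled pair will define peak positions in every injection. Both native positions will be examined, and acceptance will require coelution with the label and a confirming fragment.

Throughout, R will equal the native parent-plus-product area divided by the corresponding labeled sum. Calibration against the native/labeled concentration ratio will supply slope a and intercept b, giving C (ng/g) = [(R − b)/a] × (ng of label)/(g of dry particles).

Product-only detections and product shares that differ between channels will be flagged. Summation presumes similar responses, which have not been verified, and a low bias approaching twofold may persist. Label and native spike recoveries, also calculated from combined areas, will therefore accompany each season's results.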